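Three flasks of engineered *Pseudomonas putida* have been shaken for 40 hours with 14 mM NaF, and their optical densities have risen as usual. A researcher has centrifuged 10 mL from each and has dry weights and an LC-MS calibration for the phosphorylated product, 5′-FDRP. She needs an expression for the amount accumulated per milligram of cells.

Product forms inside cells, and its charge hinders escape across intact membranes. However, fluoride can damage membranes without altering growth, and export may also occur. Released product accumulates, so harvesting divides the total T among medium, wash, and pellet: T = M + W + P.

Each term equals concentration times fraction volume divided by recovery. For sampled dry weight D, the yield is therefore T/D.

Using P/D captures only the fraction P/T. Expect that fraction to be small here, with M dominating. No precise ratio is established, so measure all three terms.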